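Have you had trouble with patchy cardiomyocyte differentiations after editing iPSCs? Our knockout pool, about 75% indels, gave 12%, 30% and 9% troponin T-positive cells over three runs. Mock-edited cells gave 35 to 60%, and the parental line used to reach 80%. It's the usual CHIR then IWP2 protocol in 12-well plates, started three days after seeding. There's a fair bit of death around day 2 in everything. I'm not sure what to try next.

My best bet is that the cells are reaching CHIR at the wrong density or in poor condition. Editing and extra passages can change growth rate, so three days after seeding may no longer give the same confluence. Your mocks have dropped too, so fix that before blaming the gene.

1. Density and CHIR dose may be mismatched. Some day 2 death is normal, but heavy loss suggests too much CHIR for the cell number. Seed counted cells to reach roughly 70, 85 and 95% confluence, and cross these with your usual CHIR dose and 2 µM either side. Keep exposure times exact.

2. A reagent may have drifted, especially if the parental line now fails too. Make fresh CHIR and IWP2 stocks, try another B27 lot, and confirm that it is the insulin-free version for the early stages.

3. The edited cultures may be stressed or abnormal. Give them two or three good passages, test for mycoplasma, and look for over 90% OCT4-positive cells. If they still lag, check copy number, including 20q11.21, and return to an earlier vial.

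4. The knockout may really impair differentiation. This becomes convincing if it stays low across conditions where the mocks recover.

I'd first run the nine-condition grid on parental, mock and knockout cells, one plate each, with fresh reagents. Use the spare wells for your current conditions and old reagents. Rescue by fresh reagents alone identifies the stocks, different optima point to growth differences, and failure of only the two edited cultures points to handling or selection. Spread cells with back-and-forth movements, since swirling piles them in the centre and causes patchiness.

If the knockout deficit persists, compare frameshift frequencies in sorted troponin T-positive and negative cells. Depletion among the positives supports a real requirement for the gene. Then confirm with a second guide or two or three validated clones, since the pool's composition can shift between runs.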